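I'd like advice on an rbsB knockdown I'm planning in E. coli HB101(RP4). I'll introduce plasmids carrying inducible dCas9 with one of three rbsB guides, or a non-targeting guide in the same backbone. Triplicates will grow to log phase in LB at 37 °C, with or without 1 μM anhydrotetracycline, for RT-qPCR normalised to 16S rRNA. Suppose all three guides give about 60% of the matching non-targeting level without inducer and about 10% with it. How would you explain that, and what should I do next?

Consider what an uninduced cell experiences. It is probably making guide RNA continuously, while the repressor occasionally releases the dCas9 promoter and allows a little protein to be made. With only a few chromosomal copies of rbsB to occupy, and with dCas9 remaining bound for a long time, even that small supply can block a good share of transcription. Adding anhydrotetracycline raises occupancy, and existing message decays within minutes, so the level falls further.

Could the burden of transformation or plasmid carriage lower rbsB instead? The transformation shock is many generations past by harvest, and your non-targeting cells carry the same backbone under the same selection. Any general effect is already in your denominator. To explain the 60%, it would have to affect all three targeting guides similarly while sparing the control, which is unlikely.

The cell also changes its carbon metabolism as it consumes LB, and rbsB responds to that. Harvesting at different densities could shift expression by this much, but it would again have to track guide identity consistently. Matched harvest densities and prompt RNA stabilisation make that a minor concern.

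The likeliest explanation is leaky dCas9 expression, giving about 40% knockdown without inducer and about 90% with it. Agreement among three guides supports an on-target effect. You can proceed, using the induced non-targeting strain as the main control and treating uninduced targeting cultures as partial knockdowns. To confirm the leak, test the same guides without dCas9, where rbsB should return to the control level. If you need a true off state, reduce basal dCas9 with a tighter promoter, weaker ribosome-binding site or lower copy number. Before assigning a phenotype to rbsB alone, measure downstream rbsK and complement with guide-resistant rbsB, since dCas9 can also block transcription further along the operon.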